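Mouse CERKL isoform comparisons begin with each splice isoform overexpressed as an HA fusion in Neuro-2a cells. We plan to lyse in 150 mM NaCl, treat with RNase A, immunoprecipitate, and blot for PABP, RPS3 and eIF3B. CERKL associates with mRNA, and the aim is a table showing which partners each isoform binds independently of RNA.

1. Adjust paired aliquots of each lysate to 150, 450 and 600 mM NaCl. In human cells, some CERKL partners drop only with RNase plus high salt, and mouse isoforms could behave similarly.
2. Add 100 µg/mL RNase A or buffer, incubate identically, and immunoprecipitate. Buffer tubes reveal release by salt alone, which calls for an intermediate concentration.
3. Compare partner per bait within pairs. Whether salt exposes RNA or weakens protein contacts, loss requiring both treatments means RNA-dependent at high salt.
4. Tabulate as RNA-independent only partners that withstand every digest.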